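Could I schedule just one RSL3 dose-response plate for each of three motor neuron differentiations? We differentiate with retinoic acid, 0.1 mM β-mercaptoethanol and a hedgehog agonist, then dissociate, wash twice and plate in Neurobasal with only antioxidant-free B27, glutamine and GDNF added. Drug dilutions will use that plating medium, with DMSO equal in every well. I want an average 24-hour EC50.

Solvent toxicity is the usual worry, but equal DMSO means it can't masquerade as a dose response. I looked harder at whether any additive accompanies the drug in great excess, because abundance makes minor chemistry count. Iodixanol, for instance, is added to make collagen cultures easier to image, yet stops the gel setting.

Here the candidate is β-mercaptoethanol, which can mask killing by RSL3 even with antioxidant-free B27. Labs disagree about that, so check it whenever a treatment medium contains the thiol. Yours won't. It leaves with the washes, and neither plating nor dosing puts it back, so you already have the recommended conditions.

Schedule the three plates. Run twofold dilutions from about 2 µM to below 1 nM, with the usual vehicle wells and cell-free blanks, and fit each differentiation separately before averaging.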